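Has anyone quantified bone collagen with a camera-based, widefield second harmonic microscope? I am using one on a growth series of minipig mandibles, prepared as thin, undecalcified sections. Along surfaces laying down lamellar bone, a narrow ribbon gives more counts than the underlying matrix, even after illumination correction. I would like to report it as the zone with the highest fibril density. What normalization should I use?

**Best answer:** Reporting counts as fibril density would probably rank your regions backwards. In such preparations, expect fibril-poor deep osteoid to be brighter than densely fibrillar mature bone. Ordered collagen molecules can supply the signal, and mineral possibly suppresses it.

Before normalizing, collect a calcium map from the identical section and superimpose it using lacunae as landmarks. Treat the adjoining ribbon with signal but little calcium as probable deep osteoid, and the calcified matrix as bone. The evidence is still sparse, so check the contrast at each age and assess fibrils by transmission electron microscopy.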